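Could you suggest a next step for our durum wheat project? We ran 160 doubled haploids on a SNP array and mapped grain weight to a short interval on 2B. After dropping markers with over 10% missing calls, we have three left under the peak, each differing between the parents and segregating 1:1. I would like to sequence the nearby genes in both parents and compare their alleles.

First establish that both parents have this stretch of 2B. If one has lost it, probes may read 2A instead and still segregate perfectly. Restore the dropped markers in physical order, and look for neighbours failing together in one parent and the same half of the lines. Then Sanger sequence both parents using primers that bind 2A and 2B and flank bases distinguishing them. Double peaks there indicate both copies, while 2A peaks alone suggest loss. How often markers hide losses is unknown, so compare alleles if both checks look normal.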